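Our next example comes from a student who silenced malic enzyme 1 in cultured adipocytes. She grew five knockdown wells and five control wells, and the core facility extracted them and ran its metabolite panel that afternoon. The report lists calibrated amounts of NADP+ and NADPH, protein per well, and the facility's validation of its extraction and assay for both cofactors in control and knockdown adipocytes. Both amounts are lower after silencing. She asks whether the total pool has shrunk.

Most of you would add the two amounts, divide by protein and compare the groups. When would that mislead you? With generic extraction, these cofactors can degrade or interconvert unequally between groups, and even the direction can come out wrong. You would then check related metabolites and remeasure fresh cells with a targeted assay that preserves both forms. Her extraction and assay, however, were already validated for both in comparable samples. So go ahead. Calculate each well's total per milligram of protein, and report the fold change with its confidence interval.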